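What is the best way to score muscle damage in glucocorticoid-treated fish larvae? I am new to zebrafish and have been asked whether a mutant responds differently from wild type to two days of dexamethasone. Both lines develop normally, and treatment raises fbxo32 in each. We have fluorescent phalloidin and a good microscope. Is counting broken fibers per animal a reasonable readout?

Most people would lift the larvae out of the drug, fix them and count. That can give near-zero scores in both lines even when one is more fragile. Larvae spend much of their time still, so weakened fibers probably never get pulled hard enough to detach.

Counting becomes useful if you first make them swim. At the end of dosing, keep them unanesthetized in medium measured at 39 °C for one hour. Include vehicle groups and unheated groups for both lines, and check that the lines are similarly active. Then note deaths, anesthetize, and fix in 4% paraformaldehyde at 4 °C for 18 hours or longer. On coded, stained samples, count curled fibers that have recoiled from somite boundaries.

These settings have not been widely validated, so adjust the duration until dosed wild types are mildly affected and vehicle fish stay nearly intact. Heat can also harm proteins directly, so state that you measured detachment under heat challenge. Skip the heating if your question concerns spontaneous damage.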